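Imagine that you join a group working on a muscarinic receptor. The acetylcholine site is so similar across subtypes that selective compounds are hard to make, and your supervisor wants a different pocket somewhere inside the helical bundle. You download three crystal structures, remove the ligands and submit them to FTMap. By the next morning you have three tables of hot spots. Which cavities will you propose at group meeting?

Each table records how a limited pool of probe clusters was shared out, with the acetylcholine site among the competitors. So leave behind the 16-cluster rule you learned for soluble enzymes. In a GPCR, a pocket attracting only eight or so can bind a potent modulator.

Ask instead which pockets finish first, second or third in any one structure. Add together neighboring hot spots within a cavity before you count it out. Then run FTSite and include its three leaders as well. That gives you your proposals, which experiments must still confirm.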